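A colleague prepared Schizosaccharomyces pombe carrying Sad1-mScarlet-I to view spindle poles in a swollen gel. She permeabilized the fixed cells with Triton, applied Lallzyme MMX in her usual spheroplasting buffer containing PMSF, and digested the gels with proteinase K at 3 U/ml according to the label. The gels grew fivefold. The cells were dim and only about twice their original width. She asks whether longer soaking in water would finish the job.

Soaking will not help, because the gel has already swollen. The cells are probably held together by uncut protein. At this low proteinase K dose, the weak protease in Lallzyme seems to provide a necessary share of the cutting, and her PMSF blocks it. Removing the inhibitor is the most important correction. The dimness should be tackled separately, through the detergent and the gel mix.

She should repeat the preparation as follows.

1. Fix for 10 minutes in 3.2% paraformaldehyde and 0.1% glutaraldehyde. Wash in PBS, then twice in citrate/phosphate buffer, pH 5.8, containing 1.2 M sorbitol.
2. Incubate about 6 OD units in 1 ml of that buffer with 100 mg/ml Lallzyme for two hours at 30°C. Use no PMSF, and skip permeabilization, which drains fluorescence and makes Lallzyme more damaging. Verify the dose for the lot, since 10 mg/ml is also used.
3. Wash twice in PBS with 1.2 M sorbitol, anchor overnight in that solution with 0.1 mg/ml Acryloyl-X, and wash again.
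4. Cast the gel with 0.05% fresh glutathione to shield the tag from radicals.
5. Assay proteinase K on casein, reading released tyrosine with Folin reagent at 660 nm against standards. Divide the intended dose by the active fraction, as the label may overstate it.
6. Apply a true 3 U/ml for 30 minutes at 37°C in 50 mM Tris, pH 7.5, 1 mM EDTA, 0.2% Triton X-100 and 1 M NaCl. Expand in water.

Success means cells and nuclei about five times wider, with roughly half the original fluorescence. Hourglass outlines would point to leftover wall, and small cells at the gel bottom to inadequate proteolysis. The role of Lallzyme's protease is an inference from limited observations, so carrying one PMSF aliquot alongside would test this diagnosis.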